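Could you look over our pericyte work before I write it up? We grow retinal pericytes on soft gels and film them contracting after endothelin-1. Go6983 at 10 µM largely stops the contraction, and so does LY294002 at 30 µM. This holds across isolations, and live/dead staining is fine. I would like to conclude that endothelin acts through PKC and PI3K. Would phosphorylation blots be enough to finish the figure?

What catches my eye is that particular pair of drugs in a contractile cell. Both reportedly affect L-type calcium channels, which retinal pericytes can use to contract. One shared action could therefore implicate two innocent kinases. Blots would show kinase inhibition without showing why contraction stopped, and your repeats and staining have the same blind spot. I would proceed as follows.

1. Use unrelated inhibitors, namely wortmannin at up to 1 µM and a PKC pseudosubstrate. Renew the unstable wortmannin, and use your blots to verify sustained suppression. Contraction despite suppression makes the original hit probably off-target.
2. Confirm that your cultures retain functional channels, then test nifedipine and diltiazem individually.
3. Titrate everything with and without endothelin. Be suspicious if stopping contraction takes far more drug than inhibiting the kinase.
4. Give PMA alone to test sufficiency, remembering that it misses atypical PKCs.

The kinases may prove real, but claim each only when independent tools agree. Since concentrated channel blockers are also unselective, a channel claim needs knockdown and evidence that your original drugs reduce calcium entry.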